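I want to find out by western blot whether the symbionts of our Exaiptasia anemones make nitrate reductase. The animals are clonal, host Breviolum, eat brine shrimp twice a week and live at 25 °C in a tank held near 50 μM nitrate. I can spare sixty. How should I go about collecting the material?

Consider what it means to look for an enzyme in cells whose food never runs short. A blot reports how much protein is present, and a steady workload may be handled by too little to see. This probably explains why cultured Symbiodiniaceae can thrive on nitrate yet give almost no band. With regular meals and constant nitrate, your symbionts may be in a similar state, and sampling straight from the tank could persuade you that they lack the enzyme.

A blank from well-supplied symbionts would not establish that, or even that the blot had failed. The protein builds up when depleted cells meet nitrate again. I would borrow the coral schedule, treating it as a pilot in anemones. Stop feeding for two weeks, hold the animals in nitrogen-depleted seawater for 24 hours, then add 50 μM nitrate in the light. Sample at zero, three and six hours, and process immediately. In corals the signal is weak at three hours and fades by six, so run purified plant enzyme and an extract of starved, nitrate-refed culture alongside, and look for a repeatable rise over time zero.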